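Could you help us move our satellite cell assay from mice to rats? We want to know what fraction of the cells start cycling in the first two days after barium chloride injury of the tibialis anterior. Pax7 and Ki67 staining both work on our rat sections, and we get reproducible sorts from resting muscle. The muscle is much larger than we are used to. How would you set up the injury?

Most people would scale the usual 50 µL mouse injection by muscle weight and confirm that every fibre is damaged. In mice, however, that dose kills most satellite cells within a day and delays division among those left. Scaling it up could make rat cells seem scarce and sluggish, even if the muscle later heals perfectly.

Work from the mouse dose suited to early measurements, 10 µL of 1.2%, which itself removes about half. Evidence is limited even in mice, so you must establish the rat volume yourself.

With veterinary approval, anaesthesia and analgesia, pilot a volume that is comparably small for the muscle alongside a somewhat larger one, keeping concentration fixed. Collect at 18 and 48 hours, and include uninjured rats. Divide each injured muscle's cell count by the uninjured count, confirm the loss with Pax7 sections, and score Ki67 within damaged regions.

Choose the smallest volume that injures reliably, addressing patchiness through needle placement first. Keep it constant thereafter, and report surviving numbers together with the cycling fraction.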